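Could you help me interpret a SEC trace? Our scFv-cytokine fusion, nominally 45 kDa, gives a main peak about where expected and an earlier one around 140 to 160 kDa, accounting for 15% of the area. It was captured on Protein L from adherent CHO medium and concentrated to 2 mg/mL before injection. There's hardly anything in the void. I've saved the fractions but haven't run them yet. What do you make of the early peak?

My best bet is a small oligomer of your fusion, either a trimer or an elongated dimer. Fusions often elute early for their mass, and 15% oligomer is unremarkable for an scFv. The empty void argues against gross aggregation.

I'd consider these causes, in order:

- Noncovalent association is likeliest, through scFv domain swapping or the cytokine itself. Check its native state, since TNF family members form trimers, while IL-10 and interferon gamma form dimers.
- Mispaired disulfides could link the molecules, especially if the cytokine has a free cysteine.
- Bovine IgG fits the size if your medium contained serum. Protein L binds it poorly, but some can carry over, more so from adult serum than from FBS.

Run both peaks on SDS-PAGE, reduced and nonreduced, with a tag or cytokine blot. Add 20 mM N-ethylmaleimide to the nonreduced samples before heating to prevent disulfide scrambling. A band near 45 kDa in both conditions means noncovalent oligomer. Larger bands that reduce to 45 kDa mean disulfide linkage. A 150 kDa band that reduces to 50 and 25 kDa and doesn't blot indicates IgG. Compare adjacent lanes, because its heavy chain will run close to your fusion.

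Also reinject each peak, fresh and after a day or two. If the early peak regenerates monomer, the association is reversible, so store the protein more dilute. If both stay put, preparative SEC on Superdex 200 should be enough. SEC-MALS can settle the stoichiometry if needed.

Next time, neutralize the eluate immediately, keep it around 0.5 to 1 mg/mL, and compare traces before and after concentration. For IgG, wash longer with 0.5 M NaCl, harvest in serum-free medium, or pass the neutralized eluate over Protein G, which holds IgG while your Fc-free fusion flows through. If oligomer keeps returning, lengthen the VH to VL linker to 20 residues or replace any nonessential free cysteine.

Assay the peaks separately, because avidity can make oligomer look more potent. Use the monomer for quantitative work unless the cytokine needs to multimerize.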